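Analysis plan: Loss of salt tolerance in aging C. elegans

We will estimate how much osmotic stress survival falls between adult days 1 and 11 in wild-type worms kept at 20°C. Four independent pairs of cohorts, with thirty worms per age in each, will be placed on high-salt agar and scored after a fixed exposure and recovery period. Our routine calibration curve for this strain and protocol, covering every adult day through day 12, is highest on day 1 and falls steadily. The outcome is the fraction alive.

Each survival fraction arises from a group of worms that share a culture history and a plate, then either recover from water loss or die. The independent cohort pair is therefore our unit of replication.

A day 1 reference misleads when resistance is still climbing at that age, as can happen with juglone, severe peroxide or 42°C heat. Two endpoints then miss the decline from the peak. Early trends differ among laboratories and should be checked locally. Our calibration already places the maximum on day 1 under these conditions, so we will use the ordinary two-age comparison.

Cohorts will be staggered so that both ages meet the same plate batch together. We will count touch-responsive animals as alive and report missing animals separately. For each pair, we will subtract the day 11 surviving fraction from the day 1 fraction. We will report all four differences and their mean, with a 95% confidence interval of mean ± 3.18 × SD/√4. A positive difference will be read as an age-related loss of salt tolerance.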